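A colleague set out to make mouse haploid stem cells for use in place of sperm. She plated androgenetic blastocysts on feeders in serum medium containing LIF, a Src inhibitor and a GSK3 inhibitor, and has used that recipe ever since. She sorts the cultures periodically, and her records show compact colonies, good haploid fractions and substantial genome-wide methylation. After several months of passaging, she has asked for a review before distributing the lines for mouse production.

The derivation began correctly, but the cells stayed in serum too long for these records to justify release. Under those conditions, paternal methylation at H19 and IG-DMR slowly declines despite the Src inhibitor, taking birth rates with it. Neither colony shape, ploidy nor genome-wide methylation reveals that loss.

She should bisulfite-sequence both regions and replace any depleted line, since a change of medium is no rescue for erased imprints.

For the replacements, 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and feeders should be present from the day of plating. DMEM with 15% serum should carry the cells through outgrowth and one or two passages only. From then on, they belong in serum-free N2B27 with the same inhibitors and LIF. She should resist dropping serum altogether, because the outgrowths would fail at passaging.

Serum is the probable cause of the decline, although the two media also differ in other ways and few lines have been examined. Comparing both regions at early and late passages will show whether her new lines hold their imprints.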